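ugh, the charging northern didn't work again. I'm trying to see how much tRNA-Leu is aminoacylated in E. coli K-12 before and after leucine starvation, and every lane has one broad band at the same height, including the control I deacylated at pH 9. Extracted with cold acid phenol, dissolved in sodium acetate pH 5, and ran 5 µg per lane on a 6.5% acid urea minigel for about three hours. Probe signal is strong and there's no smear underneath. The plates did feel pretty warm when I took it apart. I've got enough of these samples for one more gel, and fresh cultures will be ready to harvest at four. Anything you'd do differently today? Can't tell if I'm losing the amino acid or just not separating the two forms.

My bet is poor separation. Leucine adds little to a long tRNA, and a minigel rarely resolves the shift. Heat broadens bands and can also strip the amino acid, so save your remaining samples for a better gel.

- Pour a 40 cm, 0.4 mm gel with 6.5% acrylamide, 8 M urea and 0.1 M sodium acetate pH 5. Run it in the cold room in the same acetate buffer, at about 400 to 500 V for 18 to 24 hours, keeping the plates cool.
- Load 1 to 2 µg in acidic loading buffer without heating, since you have signal to spare.
- Deacylate a fresh control in 0.1 M Tris pH 9 for an hour at 37°C, then precipitate and redissolve it in acetate.
- At four, harvest straight into an equal volume of cold 10% TCA, because charging changes within seconds. Extract cold and freeze aliquots.

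Test fresh unstarved RNA, the deacylated control and a mixture first. A doublet in the mixture proves separation, and old samples matching the lower band on that system would suggest lost charge. If it stays single, reprobe for a shorter tRNA, where a shift would show that your extraction preserves charging.

If you have no long apparatus, use periodate oxidation with a ligation and qPCR readout.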